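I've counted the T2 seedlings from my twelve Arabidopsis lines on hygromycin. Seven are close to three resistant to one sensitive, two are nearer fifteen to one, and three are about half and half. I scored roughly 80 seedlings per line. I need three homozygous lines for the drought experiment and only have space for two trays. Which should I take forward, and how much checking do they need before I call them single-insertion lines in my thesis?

Take five of the seven 3:1 lines forward, so you have two spares. Choose healthy ones with good transgene expression, ideally checked by RT-qPCR on pooled resistant seedlings. The 15:1 lines probably have two unlinked loci, and the 1:1 lines may have poor gamete transmission or silencing, so just store their seed.

Assuming about 40 plants fit in your two trays, I'd do this:

- Transplant eight resistant T2 seedlings per line. A third should be homozygous, giving a 96% chance of at least one in each line. With less room, grow four lines.
- Harvest each plant separately, and let the seed dry for two weeks.
- Plate 60 to 100 T3 seeds per plant on hygromycin, with wild-type and segregating controls. Keep families in which every germinated seedling is resistant.
- Confirm expression in those families and pick three independent lines.

Your counts are enough to separate 3:1 from 15:1, since you'd expect about 20 sensitive seedlings versus five. Report the raw numbers with a chi-square test. For 80 seedlings, 13 to 27 sensitive fits 3:1, and I'd favour lines near the middle.

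However, segregation shows a single locus, which often contains several T-DNA copies. For most theses it's enough to write "homozygous lines segregating as a single T-DNA locus", backed by the T2 and T3 counts. To claim a single copy, you need a Southern blot, digital PCR or well-calibrated copy-number qPCR. Whole-genome sequencing can also reveal the insertion site and any marker-free fragments, but I'd only bother if your conclusions depend on that. Three independent lines with the same phenotype are your best evidence against insertion effects.

For the drought experiment, germinate the homozygous seed without hygromycin so that selection stress doesn't confound the comparison. Squeeze a couple of wild-type plants into these trays too, so your control seed is the same age and was produced under the same conditions.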